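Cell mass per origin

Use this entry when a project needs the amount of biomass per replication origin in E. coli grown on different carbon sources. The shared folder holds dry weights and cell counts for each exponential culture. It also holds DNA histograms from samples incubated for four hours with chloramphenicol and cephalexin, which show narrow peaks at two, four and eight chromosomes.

1. Label the existing counts as upper bounds, provided division stopped and forks finished. Chloramphenicol halts translation quickly but permits initiation for longer than rifampicin, and those extra rounds also give narrow peaks.
2. Regrow the cultures and give them rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for four hours, because the old counts may be roughly a quarter high.
3. Divide mass per cell at drug addition by the new mean chromosome number. The old denominator would understate mass per origin.
4. Compare both treatments on a split culture, since laboratories disagree about this bias.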